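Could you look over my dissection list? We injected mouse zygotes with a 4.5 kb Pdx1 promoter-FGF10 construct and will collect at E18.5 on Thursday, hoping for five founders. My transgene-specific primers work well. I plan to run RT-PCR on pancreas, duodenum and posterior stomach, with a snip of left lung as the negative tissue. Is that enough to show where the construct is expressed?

Move lung to your list of expected expression sites, and use matching organs from nontransgenic littermates as negatives. Normal lung shows weak PDX1 early and loses it by about E14.5. With FGF10 as the cargo, the expressing cells seem to persist and multiply. Expect severe lung malformation in roughly half your founders.

On Thursday, keep the whole lung from every embryo. Photograph it, noting oversized lobes and widely spaced terminal branches. Separate the five lobes and divide each between an RNA tube and fixative, labeled by embryo and lobe. This matters most, because the abnormality can occupy a single lobe that your snip would miss.

Run your RT-PCR on each, with no-RT controls, alongside the digestive organs. Locate producing cells by in situ hybridization at several levels. Co-stain for FGF10 and PDX1 to check the persistence explanation, which remains an inference.

Finally, count affected founders, since repeated lung involvement argues against an integration accident. With five, your chance of seeing at least one is 1 − 0.5^5, or about 97%.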